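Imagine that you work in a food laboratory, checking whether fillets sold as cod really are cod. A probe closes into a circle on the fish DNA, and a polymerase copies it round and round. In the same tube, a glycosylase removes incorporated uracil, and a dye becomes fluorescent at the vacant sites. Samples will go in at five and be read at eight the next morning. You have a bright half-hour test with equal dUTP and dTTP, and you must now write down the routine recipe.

Start near one part dUTP to ninety-nine parts dTTP, and make your final choice from tubes that have run the whole fifteen hours.

Why so little, when every uracil is a possible label? Because the lead changes hands. Plenty of uracil supplies sites quickly and wins for around an hour and a half. Give the reaction much longer, and mixtures under about two percent overtake it. We suspect that tightly packed dyes dim one another and loosen the duplex, but the mechanism remains uncertain. Your half-hour test saw only the start of the race.

So set out six tubes at zero, half, one, two, ten and a hundred percent dUTP, all with the same combined dUTP and dTTP. Monitor them through the night. At eight, subtract the zero tube and take the brightest. Should half a percent win, try less, and then repeat your winner alongside its neighbors.

The evidence behind these numbers is slim, which is why you test your own probe. And if the laboratory ever wants answers within an hour, go back to high fractions.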